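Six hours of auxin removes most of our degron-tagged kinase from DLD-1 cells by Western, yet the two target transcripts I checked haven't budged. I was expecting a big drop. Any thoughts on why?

My first guess is that the mRNAs haven't had time to decay, especially if depletion took several hours. In order of likelihood:

1. The transcripts are stable. Run intronic qPCR on your existing RNA, with DNase treatment and no-RT controls. If pre-mRNA has fallen, extend to 12 and 24 hours.
2. Residual kinase is enough. Blot a direct substrate's phosphorylation. If it persists, add an inhibitor or try a better-depleting clone, and check that every allele is tagged.
3. The targets were already low. Compare untreated cells with the parental line, since the tag or leaky degradation can reduce activity. AID2 helps with leakiness. The pathway may also need stimulating.

If substrate phosphorylation disappears but pre-mRNA holds steady, suspect a redundant kinase or targets that don't depend on yours in DLD-1.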